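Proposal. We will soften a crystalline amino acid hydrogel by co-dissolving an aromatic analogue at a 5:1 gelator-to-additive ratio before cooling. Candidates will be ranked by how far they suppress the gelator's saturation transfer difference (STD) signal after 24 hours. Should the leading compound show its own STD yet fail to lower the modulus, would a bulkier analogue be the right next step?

Review. The ranking treats a growing solid as a receptor with limited seats. Where subunits assemble freely, an apparent rival can be recruited into the structure. Your leading compound could thus be reinforcing the fibres, with gelator STD falling probably because release is slower. A larger analogue might repeat the disappointment, as neither size nor visible exchange precludes incorporation.

Please drop STD suppression as the criterion, since it can accompany higher, lower or unaltered stiffness. Before making anything new, measure dissolved gelator by fully relaxed proton NMR with a coaxial standard and a concentration-matched control. Examine the wet gel by carbon-13 cross-polarisation magic angle spinning, where broad additive peaks would suggest that it has entered the network. Then favour candidates that lack both these peaks and their own STD, and that leave more gelator in solution.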